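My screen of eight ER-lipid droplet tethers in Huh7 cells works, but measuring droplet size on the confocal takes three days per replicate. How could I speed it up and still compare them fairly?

I'd fix the cells in a glass-bottomed 96-well plate and automate both imaging and measurement. Put all eight tethers and an anchor-only control on every plate, three wells each, with the same oleate loading. Fix in 4% paraformaldehyde for 15 minutes, skip detergent, and stain with Hoechst and BODIPY 493/503, or LipidTOX Deep Red if green is taken.

Use saved positions, autofocus and short stacks at identical settings, aiming for 50 to 100 expressing cells per construct. A spinning disk is quicker if you can borrow one.

Segment in CellProfiler and compare per-cell median diameters at matched expression, treating each plate as one replicate. Equally bright tethers may target or position droplets differently, so also record tether signal around droplets and their distance from the nucleus. Check the pipeline against an existing dataset first, because tethers can cluster droplets, which then get counted as one large one.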